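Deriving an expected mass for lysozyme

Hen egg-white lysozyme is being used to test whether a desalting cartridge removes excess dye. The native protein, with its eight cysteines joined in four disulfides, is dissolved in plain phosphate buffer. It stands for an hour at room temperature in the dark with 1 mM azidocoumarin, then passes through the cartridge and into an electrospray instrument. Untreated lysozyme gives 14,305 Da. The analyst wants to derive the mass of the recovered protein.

The usual approach assigns zero shift to an azide lacking copper and alkyne, which can fail when a reactive thiol meets millimolar aryl-type azide. Intact mass counts atoms gained and lost. Thiol attack adds the azide and expels N₂, so the sulfenamide shift is the azide mass minus 28.01 Da. Removing one sulfur atom gives a second species at −32.06 Da. Both terms require a free thiol. Here every cysteine is in a disulfide and the buffer contains no reductant, so both drop out. The expected mass is 14,305 + 0 = 14,305 Da.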